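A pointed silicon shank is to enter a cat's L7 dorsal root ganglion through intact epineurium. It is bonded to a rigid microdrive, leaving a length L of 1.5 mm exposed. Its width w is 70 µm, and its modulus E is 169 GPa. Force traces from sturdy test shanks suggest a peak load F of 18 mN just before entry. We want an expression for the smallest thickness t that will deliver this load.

Conventionally one pins the tip, taking K = 0.7, but pinning requires a sideways reaction that a curved, rolling ganglion cannot guarantee. Without that reaction, the clamped shank bows into a quarter wave, whose effective length is 2L. Puncture must precede buckling, so F < π²EI/(2L)². Substituting I = wt³/12 gives

t > [48FL²/(π²Ew)]^(1/3).

This yields about 26 µm, against 13 µm with pinning. The stiffness ratio, (2/0.7)² ≈ 8, can swallow a severalfold margin. Therefore start from 26 µm, update F for that section, recalculate, and add the safety margin afterward.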